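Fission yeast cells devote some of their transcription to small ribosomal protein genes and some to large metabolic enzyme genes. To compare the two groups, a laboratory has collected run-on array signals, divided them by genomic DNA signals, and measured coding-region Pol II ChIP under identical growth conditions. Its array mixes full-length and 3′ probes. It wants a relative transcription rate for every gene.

Express both assays as log2 z-scores over shared genes. Within one probe design, let T(L) be the true trend with length. ChIP lacks run-on labeling, so assume its lowess curve is C(L) = T(L). Run-on adds an artifact that survives DNA normalization, giving R(L) = T(L) + B(L). Hence B(L) = R(L) − C(L).

Because B varies with length, no constant offset between designs removes it. Fit each design separately and calculate (run-on z − B(L)) × SD + mean, restoring the run-on log2 scale. Evidence is limited to one budding yeast platform, so first check that your curves diverge.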